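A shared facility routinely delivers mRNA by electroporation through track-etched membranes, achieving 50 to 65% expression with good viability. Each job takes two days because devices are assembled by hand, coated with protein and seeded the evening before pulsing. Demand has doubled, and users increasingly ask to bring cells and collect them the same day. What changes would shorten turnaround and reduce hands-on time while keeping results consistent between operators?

I'd replace overnight seeding with centrifuging cells onto precoated devices, and make those devices in batches. The first change removes the extra day, and the second saves most of the labour.

Start by spinning a single layer, roughly 1,000 to 2,000 cells per square millimetre depending on size, at 150 to 200 g for five minutes in a swinging bucket. Harvest gently, wash away serum, and add the mRNA just before pulsing to limit degradation.

Close contact with the pores is the thing most likely to suffer. Plain or even fibronectin-coated polycarbonate can deliver poorly within minutes of spinning, so have a trial batch coated with about 12 nm of alumina by atomic layer deposition at 90 °C, which probably helps cells seal sooner. The benefit may vary with cell type and cargo, so compare it with 0.01% poly-L-lysine and your current protein, pulsing immediately or after 30 minutes or two hours. Poly-L-lysine suits suspension cells but needs thorough rinsing because it binds mRNA, while fibronectin suits adherent lines given hours to attach.

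For assembly, use an alignment jig and precut adhesive, or test commercial track-etched inserts with matching pore size and density. Inserts cost more and may still need coating, but eliminate assembly. Have alumina deposited in bulk or apply wet coatings weekly, and establish shelf life before storing longer. If pulsing then becomes the bottleneck, move to a multiwell holder.

Consistency comes mostly from fixing cell number, buffer, volumes, electrode spacing and time from spin to pulse. Use a holder that sets the electrode gap, saved programs for each cell type, and single-use mRNA aliquots. Log the current on every run to catch bubbles and leaks, and test each device batch with a reference line and GFP mRNA.

Before switching, run both methods side by side on your commonest cell types, with two operators over three days. Require your existing 50 to 65% expression, with comparable viability and cell recovery. Keep overnight seeding for cells that fall short, or offer cuvette electroporation where they tolerate it.

Users could then drop off counted cells in the morning and collect after an hour's recovery. Expression takes several hours to develop, so retain an aliquot and send them the result next morning.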